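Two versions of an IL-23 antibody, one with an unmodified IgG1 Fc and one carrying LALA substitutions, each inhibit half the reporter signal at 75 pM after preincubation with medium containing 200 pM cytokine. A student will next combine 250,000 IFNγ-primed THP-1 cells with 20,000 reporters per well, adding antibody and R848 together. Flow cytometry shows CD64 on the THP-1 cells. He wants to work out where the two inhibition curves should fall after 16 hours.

Antibody and stimulus enter together, so the IL-23 will be made during the assay, right beside the reporters. The 75 pM value came from binding that took place before receptors were present.

First, consider the room for improvement. Occupying half of 200 pM cytokine takes 100 pM binding sites, or at least 50 pM bivalent IgG. At a comparable cytokine load, a tenfold gain for wild type is implausible.

Second, allow for continuous local secretion, which appears to raise the antibody requirement about tenfold. LALA cannot anchor, so leaving it at baseline omits this cost:

IC50(LALA) ≈ 75 × 10 = 750 pM.

Third, allow for capture at the source by CD64-bound wild type, which approximately repays the cost:

IC50(wild type) ≈ 75 × 10/10 = 75 pM.

A 5-20-fold penalty puts LALA at 375-1,500 pM, so use twelve threefold dilutions from 150 nM. These factors are rough and the explanation remains an inference. Measure each shift from baseline, and test whether blocking CD64 pushes wild type toward LALA.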